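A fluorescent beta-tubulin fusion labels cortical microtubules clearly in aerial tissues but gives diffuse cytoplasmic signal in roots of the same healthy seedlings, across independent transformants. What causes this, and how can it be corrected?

The likeliest cause is that this particular fusion incorporates poorly into root microtubules, leaving most of the fluorescence in the soluble pool. Some tagged tubulins, including Arabidopsis TUB4, behave this way. The mechanism is unsettled, though phosphorylation at Thr166 is a good candidate, and competition with native isotypes or differences in folding and dimer assembly are also plausible. Healthy roots almost certainly have normal arrays, and independent transformants rule out insertion effects.

The most practical correction is to change the tubulin. In Arabidopsis, I'd use N-terminally tagged TUB4 under its own promoter with Thr166 replaced by alanine (T166A), which strongly promotes root incorporation. Compare with another marker before trusting its dynamics, and test it beside the wild-type fusion in other isotypes or species. Alternatively, use N-terminally tagged TUA5 under UBQ10, or request an established mCherry-TUA5 or YFP-TUA5 line. Screen about 20 transformants by their roots and keep dim ones without twisting, which tagged alpha-tubulin can cause.

Three other causes deserve a quick check before cloning. Excess fusion can mask filaments, in which case dimmer lines look better and a weaker promoter helps. Roots are also easily squashed or dried, so mount them in growth medium with spacers beside a proven marker, and focus just beneath the outer wall of elongating epidermal cells. Finally, the tag could be cleaved. A root blot should show about 77 kDa for a GFP fusion, while a strong band near 27 kDa calls for a new linker.

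If a second tubulin also fails, a weakly expressed MAP4 microtubule-binding domain reporter labels roots well, provided you check for bundling.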